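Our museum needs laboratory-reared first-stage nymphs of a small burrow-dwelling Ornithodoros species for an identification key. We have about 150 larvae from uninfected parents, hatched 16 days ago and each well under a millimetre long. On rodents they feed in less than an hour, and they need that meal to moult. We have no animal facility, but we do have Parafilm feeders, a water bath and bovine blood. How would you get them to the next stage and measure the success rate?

Most people would start with an hour on Parafilm, to match the natural meal. However, a quick feeder on skin may be unable to use a membrane. Larvae of the related O. tholozani appear too small to attach to one, yet they survive and engorge when left overnight in the blood itself. That may hold for your species, but it needs a pilot.

Offer a few larvae the membrane. If they feed well, stay with it. If they remain flat, try immersion with a few tubes, using the O. tholozani settings.

1. Maintain the larvae at 25°C and 80% relative humidity without light. Work between days 14 and 32 after hatching, which means you can begin now.
2. Check that your bovine blood is heparinized, PCR-negative for Borrelia and no older than seven days.
3. Pipette 100 µL into each 1.5 mL conical microcentrifuge tube, and place five larvae right in the liquid. This is the essential change, because it removes the need to attach.
4. Stand the tubes in a 35°C bath overnight. Write down the hours, as the best duration is unknown even for O. tholozani.
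5. Pipette the blood away, rinse three times with phosphate-buffered saline, and let the larvae dry on tissue.
6. Transfer engorged individuals to separate tubes, each with two holes in the lid and breathable tape on the inside. Put them back in the incubator.
7. Give any that stayed unfed another chance in a week.

Calculate feeding and mortality rates from every larva immersed, and the moulting rate from the engorged ones only. Commit larger numbers only after you see nymphs, even if that means waiting for another hatch. Avoid crowding the tubes or cutting the night short, since neither has been validated. Note the feeding method in the specimen records, too, because its effects on later behaviour are unknown.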